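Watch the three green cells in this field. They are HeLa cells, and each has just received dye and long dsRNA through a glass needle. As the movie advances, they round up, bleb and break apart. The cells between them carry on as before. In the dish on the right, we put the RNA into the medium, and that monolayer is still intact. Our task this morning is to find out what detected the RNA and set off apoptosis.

You know where the needle went, but you still have to discover where sensing happened. Those quiet neighbours speak only to leakage.

Think of cFLIP as a brake on caspase 8 that needs constant replacement. Endosomal signalling through TRIF presses the accelerator, and the brake holds. That is your right-hand dish. Now let PKR halt protein synthesis. The brake wears away, and the same signal kills.

So you must try the pathways together. Put coumermycin-activated PKR into PKR-null cells. Give one dish 10 nM coumermycin, another 5 µg/ml poly I:C, and a third both. Expect to lose about half, very few, and nearly all. Independent action would predict the first two surviving fractions multiplied, so roughly half should have lived. Removing TRIF should erase the excess death.

Then return to the needle. Track PKR, TRIF and double knockouts against wild type between 3 and 24 hours. Block acidification too, making sure stress granules still appear.

We don't yet know how injected RNA would reach endosomes, and TLR3 is only the likely receptor until you knock it out.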